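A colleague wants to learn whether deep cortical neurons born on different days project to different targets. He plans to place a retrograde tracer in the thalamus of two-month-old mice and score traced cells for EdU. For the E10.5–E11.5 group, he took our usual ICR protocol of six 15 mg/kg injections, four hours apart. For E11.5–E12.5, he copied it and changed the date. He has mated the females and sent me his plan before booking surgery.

Matching the schedules looks like good experimental control, but it will probably leave him with only one group to trace. Tolerance appears to change with embryonic stage. He should budget for losing about two pups in five in the earlier window, whereas that regimen a day later can leave almost none, because pups are stillborn or abandoned.

My review asks him to keep the windows in separate dams and change the later one to four intraperitoneal injections of 15 mg/kg, six hours apart. This permits rearing and still labels around fivefold more subplate neurons than a single dose. Keeping six injections and shrinking each is an untested fix, since the harm could come from handling as well as from EdU.

Surgery should wait until pilot litters have been nursed successfully, as the gentler schedule's survival rate is not established. He should check newborns against a one-injection control and measure adult coverage as EdU and NeuN double-positive cells over all NeuN-positive cells in the layer. Some neurons will be labeled by either window, so his projection analysis must allow for overlap.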